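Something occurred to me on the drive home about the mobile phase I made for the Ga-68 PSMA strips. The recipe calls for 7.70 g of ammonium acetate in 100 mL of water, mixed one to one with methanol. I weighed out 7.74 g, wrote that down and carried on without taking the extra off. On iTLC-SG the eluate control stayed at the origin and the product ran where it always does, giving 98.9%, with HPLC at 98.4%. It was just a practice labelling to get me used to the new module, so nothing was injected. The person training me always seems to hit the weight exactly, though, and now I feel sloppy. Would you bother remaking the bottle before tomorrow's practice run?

No, keep the bottle. An extra 0.04 g is only about 0.5%, making the aqueous solution 1.004 M instead of 0.999 M, which is far too little to affect this separation. Reading the measuring cylinder can introduce more variation than that. Your control and product ran where they should, and 98.9% against 98.4% is good agreement between TLC and HPLC.

Recording the weight you actually got was good practice, and hitting 7.70 exactly wouldn't have made a better mobile phase. Ask your trainer what tolerance the procedure allows, so you know when to stop adjusting on clinical runs.

For tomorrow, just keep the bottle tightly capped and pour a fresh portion into the tank, since methanol evaporation can change the mixture much more than your 40 mg did.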